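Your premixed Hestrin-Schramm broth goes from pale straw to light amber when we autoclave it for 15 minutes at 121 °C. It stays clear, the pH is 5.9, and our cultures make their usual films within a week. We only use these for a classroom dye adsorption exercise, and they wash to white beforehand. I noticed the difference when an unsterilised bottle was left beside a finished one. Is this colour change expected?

Yes, a change from pale straw to light amber is normal for Hestrin-Schramm broth. During autoclaving, a little of the glucose reacts with amino compounds in the peptone and yeast extract. This is the Maillard reaction, which also browns toast, and it takes very little product to tint a bottle. Your broth is clear, its pH is close to the nominal 6.0 and your films arrive on time, so you can carry on as you are.

Since the films wash to white, the broth colour should have no bearing on your dye exercise. If students take colorimeter readings, a washed film soaked in plain water makes a useful control to show that nothing coloured leaches out.

The shade may vary between runs because larger volumes and fuller loads stay hot for longer. For consistency, use similar bottle volumes, unload once it is safe to do so and avoid autoclaving the same broth twice. A photograph of a good bottle against white paper gives the next person a handy reference. I would only replace a batch if it came out dark brown and grew poor films, or turned cloudy before inoculation.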